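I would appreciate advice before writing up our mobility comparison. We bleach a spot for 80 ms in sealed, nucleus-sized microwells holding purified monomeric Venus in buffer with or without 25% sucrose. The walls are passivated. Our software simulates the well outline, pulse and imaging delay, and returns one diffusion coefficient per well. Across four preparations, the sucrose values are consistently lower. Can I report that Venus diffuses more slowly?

Yes, your present analysis suits these samples. A single coefficient becomes misleading when a small, slowly moving population bleaches heavily and makes the whole sample seem less mobile. That may happen in living nuclei, although laboratories differ on whether free fluorescent protein behaves that way, and anyone working in cells should check their own early residuals.

Your wells hold one purified monomer in a homogeneous liquid between passivated walls, so there is nothing to create that population. Your software also already accounts for movement during the pulse and for the limited supply of unbleached protein.

Keep the one-component model and proceed as follows.

1. Confirm that the entered pulse length and delay agree with the instrument log, and account for imaging losses only once.

2. Fit each full recovery by least squares and give the residuals their routine inspection.

3. Average within preparations, then resample preparations to obtain an interval for the ratio of coefficients.

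Report that ratio with the sample temperature. Slower diffusion is the expected consequence of sucrose raising the viscosity.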